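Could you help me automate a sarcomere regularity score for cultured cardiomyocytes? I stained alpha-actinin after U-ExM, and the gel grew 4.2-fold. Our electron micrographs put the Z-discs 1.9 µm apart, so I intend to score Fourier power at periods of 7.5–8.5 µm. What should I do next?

Measure the expanded repeat before fixing that range. Structures can depart from the gel factor: *Trypanosoma brucei* corset microtubules lie about 300 nm apart, apparently sixfold expanded, when gel, cell length and axonemes indicate about 4.7-fold. Sarcomeres could deviate either way, or not at all.

Fourier-transform about ten flat patches and search along the myofibrils at 0.8–2 times your prediction, roughly 6.4–16 µm. Confirm that the dominant band alone reconstructs the striations and that removing it largely erases them. Centre your window on the measured mean, covering the variation between patches.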